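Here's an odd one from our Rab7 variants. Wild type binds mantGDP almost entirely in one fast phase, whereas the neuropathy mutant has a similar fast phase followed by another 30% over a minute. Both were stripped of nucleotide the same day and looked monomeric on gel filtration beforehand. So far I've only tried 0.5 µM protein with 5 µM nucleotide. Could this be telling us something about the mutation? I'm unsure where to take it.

It could be, but I'd first suspect leftover GDP or a partly misfolded empty protein. Rab7 neuropathy mutants generally release nucleotide faster than wild type, so residual GDP could exchange within a minute in the mutant while going unnoticed in wild type. Gel filtration wouldn't exclude either explanation.

I'd work through it in this order:

1. Load the mutant with ordinary GDP, remove the excess and mix with 5 µM mantGDP under the same conditions, especially free magnesium. If the exchange rate matches your slow phase, residual GDP is the likely cause. Confirm by HPLC of deproteinised samples of both stripped preparations, and strip again if needed.

2. Compare freshly stripped mutant with aliquots held for 30 and 60 minutes at assay temperature. A growing slow fraction or shrinking total signal suggests that the empty protein is deteriorating. Keep it cold, add 5 to 10% glycerol and measure straight after gel filtration.

3. Vary mantGDP from about 2 to 20 µM with 0.2 µM protein, recording for five minutes and including wild type and a probe-only blank. The fast rate should rise with concentration. A constant slow rate fits GDP release, slow conversion to a binding-competent form or an already saturated step after binding, so it cannot identify the mechanism alone.

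4. If the phase persists in fresh, nucleotide-free protein, bind mantGDP for either a few seconds or several minutes, then chase with a hundredfold excess of GDP, ideally by double mixing. Slower release after longer binding supports a rearrangement of the complex. A larger amplitude with the same release rate suggests that more protein has become available to bind. In that case, fit the concentration series globally with a reversible step between non-binding and competent protein, starting at equilibrium.

A reproducible slow fraction in a second clean preparation would be worth pursuing as a conformational effect of the mutation. Stripping itself may leave some of a GTPase temporarily unable to bind, though, so it might only mean that the mutant is less stable when empty. If the empty mutant proves too fragile, compare mantGDP and mantGppNHp release from loaded proteins, which avoids stripping and bears more directly on the disease.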